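A rat learning to take nicotine may press the drug lever and the inactive lever about equally throughout early training. Some such rats show a clear preference later, when each dose costs more presses, possibly because careless pressing no longer pays. Dropping them early undercounts the learners.

Likewise, two types of a cattle bacterium are told apart by whether they release a gas that blackens a test strip. Slow producers leave it white at the standard three days and darken it by five. In both cases, a cutoff that suits the prompt individuals turns "not yet" into "never".

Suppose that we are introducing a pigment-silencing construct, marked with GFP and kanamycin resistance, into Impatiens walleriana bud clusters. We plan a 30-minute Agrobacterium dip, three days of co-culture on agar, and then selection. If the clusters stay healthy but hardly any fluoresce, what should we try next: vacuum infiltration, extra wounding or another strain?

All three options retain a customary cutoff, and anything slower than that cutoff will go on looking like a failure. The clusters correspond to the late learners and slow gas producers, and the move to selection corresponds to the early verdict. We would blame the strain or the tissue and abandon a workable system. Unlike a strip, however, a cluster cannot simply be reread, because selection medium suppresses the bacteria. The contact itself must be longer.

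These clusters give little or nothing after two or three days, but about 30% express GFP after six or seven. Nobody knows why. Change the duration first, and the support with it:

1. Pipette off the suspension after the dip.
2. Put ten clusters in a 100 mm dish on filter paper with about 40 µL of inoculation medium and no agar. This restrains overgrowth for up to ten days.
3. Co-cultivate for six days at 24°C in darkness, watching for drying.
4. Transfer to multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.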